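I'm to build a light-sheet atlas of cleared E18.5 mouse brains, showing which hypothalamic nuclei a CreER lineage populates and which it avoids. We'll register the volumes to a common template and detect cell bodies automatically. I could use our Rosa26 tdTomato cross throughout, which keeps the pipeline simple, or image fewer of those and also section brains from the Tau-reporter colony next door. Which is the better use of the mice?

The word "avoids" asks darkness to serve as evidence. But a cell shows its ancestry only if a switch was thrown in its progenitor and the resulting gene stays active. Better imaging can't recover a cell that makes no label. If Cre acts too late, or tdTomato is off in some neurons, my software will draw a convincing hole where descendants really live.

The case I know is ROSA26R lacZ, where an empty region can't be taken to mean no contribution. Given suitable drivers it marks most adult forebrain neurons, but it seems to skip some in Fgf8-CreER and Fgf17-CreER lineages. Those observations are qualitative and unexplained, and findings vary among labs. They don't show that another Rosa26 reporter has the fault, though they give me reason to look.

I'll take the second option. Before comparing reporters, I'll make sure the driver has no neomycin cassette and try tamoxifen on consecutive days, ahead of these neurons' birth. Then I'll breed it separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, expecting neurons but no progenitors to show. I'll section a few tdTomato brains too, so that clearing doesn't confound the comparison, and hold age, dose and level constant. Wherever only Tau labels cell bodies, the atlas will record a contribution.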